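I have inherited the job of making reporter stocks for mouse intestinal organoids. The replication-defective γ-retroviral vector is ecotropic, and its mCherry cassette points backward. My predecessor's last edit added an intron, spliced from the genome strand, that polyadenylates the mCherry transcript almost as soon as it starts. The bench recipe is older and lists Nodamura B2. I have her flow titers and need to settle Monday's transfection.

Those titers reflect how many genomes get packaged, which drops when opposing transcripts form double-stranded RNA. Her edit prevents that, so B2 has no response left to suppress and may cost me particles. I will transfect only transfer, packaging and envelope plasmids. Support for the penalty is thin, so I can check it with three paired preparations, substituting empty plasmid for B2. If titers remain poor, I will look for competing splice sites around the packaging signal. With VSV-G, I would also suspect spliced progeny transducing the producers.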